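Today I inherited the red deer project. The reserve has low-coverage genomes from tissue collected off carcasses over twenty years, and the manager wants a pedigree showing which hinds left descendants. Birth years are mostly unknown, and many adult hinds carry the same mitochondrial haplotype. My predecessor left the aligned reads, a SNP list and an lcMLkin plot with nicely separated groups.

Ordinarily I would read relationships off k0, the proportion of the genome without shared ancestry in either copy: zero for mother and calf, about a quarter for full siblings. But lcMLkin can estimate it high enough to file a mother and daughter as sisters, even with plentiful SNPs and neat groups. That would cost a hind her descendants. I don't know how often it happens in deer, so I'll look along the chromosomes of every first-degree pair before drawing anything.

Mismatch profiles need no imputation, so they come first. I'll sample one allele per animal per SNP and divide differences by overlapping sites. Unrelated deer from the reserve give me b. A mother and calf share one copy everywhere and should track 0.75b. Siblings have that same mean but move through long tracts at 0.5b, 0.75b and b.

I'll try 1 Mb windows, then broaden them until the error, sqrt(p(1−p)/n) for mismatch rate p across n sites, is far smaller than 0.25b. Any independently documented pairs of either kind, at matching depth, will be my controls.

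Next come identical-by-descent segments. For humans above roughly 500,000 panel SNPs, I would impute individually with GLIMPSE, run ancIBD and plot number against combined length for segments exceeding 12 cM. Deer need their own reference panel, genetic map and validated caller. Given those, I expect nearly end-to-end sharing for parent and offspring, and a more broken three quarters for siblings.

Where both views agree, I'll follow them over k0. Contradictory or inadequate evidence means the type stays open.

Siblings then go on one row and parents above offspring. A daughter should be related to her sire's family, while her mother should not be. An animal that died immature cannot be the parent, but adult age at death won't give direction, so some links may remain undirected. Finally, I'll compare everyone's sharing with the tree's predictions and scan for runs of homozygosity, since an inbred herd would upset these expectations.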